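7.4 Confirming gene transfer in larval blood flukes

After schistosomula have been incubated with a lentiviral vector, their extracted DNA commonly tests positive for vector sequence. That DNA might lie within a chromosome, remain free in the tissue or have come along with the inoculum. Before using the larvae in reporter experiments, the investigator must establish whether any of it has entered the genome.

Mammalian cell work answers this question by blocking transduction with an antiretroviral. Intact schistosomula, however, can yield as much provirus signal with the drug as without it, despite integration. Poor drug activation cannot be the whole explanation, because nevirapine needs none and behaves likewise. The evidence is sparse, so other stages and species need their own sensitivity tests.

Sound verification uses controls that bypass drug delivery. Treat the vector with DNase, heat half at 65°C for two hours, and apply equal doses. At 24–48 hours, only active vector should give early and late cDNA well above background. It should also give a clearly higher ratio of preamplified to equally diluted, unamplified copies, using two sets of retrotransposon anchors.

Because active particles can deliver DNA that stays unintegrated, finish by sequencing junctions. Each needs a vector end and at least 30 uniquely mapped host bases at mapping quality 30. Remove duplicates, pool sites within 250 bases, and count separately the small fraction whose terminal CA abuts host DNA. These junctions, with a heat-sensitive signal, support transduction even when drugs have no effect.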